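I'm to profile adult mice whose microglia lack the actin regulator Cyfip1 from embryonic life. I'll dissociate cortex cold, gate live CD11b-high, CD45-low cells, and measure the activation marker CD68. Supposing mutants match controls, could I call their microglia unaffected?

I'd be judging harm only among cells that keep their identifying label. Altered cells can lose such labels and leave the analysis. Zebrafish livers overproducing UHRF1 stop staining with streptavidin while still present, probably because specialised functions lapse.

My label is CD11b. If the worst-affected microglia dim, I'll measure their healthier neighbours and wrongly declare the deletion harmless.

After developmental loss of another actin regulator, Arp2/3, reactive microglia can stay CD45-low yet split into CD11b-high and CD11b-low populations, for unknown reasons. Unchanged CD45 therefore wouldn't reassure me. For Cyfip1 this is only a suspicion, so I'll gate live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and inspect all CD11b levels against a fluorescence-minus-one control. If two populations appear, I'll measure CD68 in both before concluding anything.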